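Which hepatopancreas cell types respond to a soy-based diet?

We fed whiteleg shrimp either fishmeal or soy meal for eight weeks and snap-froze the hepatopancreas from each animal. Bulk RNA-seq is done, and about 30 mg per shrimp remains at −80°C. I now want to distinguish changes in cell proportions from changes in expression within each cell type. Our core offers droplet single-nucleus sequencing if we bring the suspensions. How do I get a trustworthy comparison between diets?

Best answer: Both comparisons depend on nuclei surviving extraction, so leave out the customary Tween-20. Frozen hepatopancreas releases its nuclei as it thaws in buffer, and detergent can then ruin them, distorting your counts and expression profiles.

Drop each frozen piece into ice-cold, detergent-free salt-Tris buffer. Mince for one minute, then pipette for 30 seconds each with a P1000 and a P200. Without any lysis incubation, strain through 40 µm and then 20 µm mesh, and wash. Support for this is qualitative, so first confirm smooth, intact nuclei in a stained spare sample.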